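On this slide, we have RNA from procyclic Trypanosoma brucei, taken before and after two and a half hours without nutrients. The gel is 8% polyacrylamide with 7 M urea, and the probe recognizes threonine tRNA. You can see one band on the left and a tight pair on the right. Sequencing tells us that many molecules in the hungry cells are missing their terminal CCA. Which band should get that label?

Expect it to be the upper one. Under these conditions, tailless threonine tRNA runs more slowly than intact tRNA, although it is three nucleotides shorter. Folding may be responsible, but that is unproven. If you go by length, you will label the pair backward.

So identify close tRNA bands by their 3′ ends. Deacylate the sample, supply CCA-adding enzyme and nucleotides, and rerun it beside untreated RNA. The trimmed band should drop to the mature position as it gets longer. For any other tRNA, organism or gel, test the direction afresh.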